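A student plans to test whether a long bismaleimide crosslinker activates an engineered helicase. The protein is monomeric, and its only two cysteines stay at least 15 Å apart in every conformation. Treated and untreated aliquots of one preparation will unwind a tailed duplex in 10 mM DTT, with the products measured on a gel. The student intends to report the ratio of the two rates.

Question 1. When can an untreated control already be locked?

Nearby cysteines can spontaneously form a disulfide that holds the active conformation, as in PcrA N187C/L409C. Setting that baseline requires titrating DTT beside crosslinked enzyme.

Question 2. Can that happen here?

No. Cysteines 15 Å apart cannot bond directly, and this monomer has no partner subunit. Only the long crosslinker can join them.

Question 3. How should the student proceed?

The student should use the untreated aliquot as the unlocked baseline, match the limiting enzyme concentrations and report the ratio as planned.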